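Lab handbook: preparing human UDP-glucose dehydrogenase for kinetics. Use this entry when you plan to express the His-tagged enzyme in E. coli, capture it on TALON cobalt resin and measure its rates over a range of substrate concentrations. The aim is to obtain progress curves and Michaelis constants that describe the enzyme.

A quick preparation gives a misleading lag and inflated apparent Km values, about twofold for UDP-glucose and very roughly ten- to twentyfold for NAD+. It carries the inhibitor UDP-4-keto-xylose, which causes the lag and likely explains the NAD+ shift.

1. Run the ordinary washes to clear contaminating proteins. The inhibitor stays bound.
2. Apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, to release it. Omit glycerol, which complexes borate and lowers the pH.
3. Continue until the 260 nm peak passes, because that peak is the departing nucleotide.
4. Elute, dialyze away the imidazole, and use this stock for kinetics.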